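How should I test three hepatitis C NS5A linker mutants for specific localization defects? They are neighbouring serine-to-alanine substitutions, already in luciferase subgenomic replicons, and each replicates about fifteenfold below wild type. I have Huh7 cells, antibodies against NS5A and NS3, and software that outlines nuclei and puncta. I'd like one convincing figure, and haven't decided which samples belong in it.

All your candidates share a general handicap that the reference lacks. Whenever that is so, a common appearance may come from the handicap itself, and agreement among candidates can't tell you otherwise.

If all three cluster, you might announce a positioning element when any poor replicon would look the same. They can't fully control for one another either, because adjacent substitutions may share a mechanism. Removing replication is tempting, but some NS5A mutants cluster from T7 plasmids and not in replicons. Other groups' results are mixed, so establish what happens in your hands.

Build the figure around two equally impaired mutants from elsewhere, such as domain II. Divide luciferase at imaging by its four-hour value, normalize to wild type, and make sure viral protein drops comparably. At 72 to 96 hours, stain NS5A and NS3 in these, your mutants, their phosphomimetics, wild type and a polymerase-dead control. Summarize distance to the nuclear outline per cell across independent experiments, keeping puncta counts separate. The convincing result would be redistribution in your mutants while the matched controls resemble wild type. If you add a plasmid panel, interpret it beside these replicating cells, whichever way it comes out.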